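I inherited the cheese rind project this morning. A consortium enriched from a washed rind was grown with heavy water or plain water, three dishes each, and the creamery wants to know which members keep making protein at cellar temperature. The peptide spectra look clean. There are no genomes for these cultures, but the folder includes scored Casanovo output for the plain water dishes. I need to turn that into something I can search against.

My habit would be to include every prediction and tidy up later, but misread variants of equal mass can outscore real peptides and pass decoy control. Removing those hits won't bring back the identifications they displaced. So I'll admit only predictions above 0.99 to the database. Losing the competitors may gain me more correct deuterated peptides than the cutoff throws out. That value may not suit rinds, so I'll search afresh at several thresholds and keep the one with the most labeled peptides found in two or more dishes and matching plausible organisms.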